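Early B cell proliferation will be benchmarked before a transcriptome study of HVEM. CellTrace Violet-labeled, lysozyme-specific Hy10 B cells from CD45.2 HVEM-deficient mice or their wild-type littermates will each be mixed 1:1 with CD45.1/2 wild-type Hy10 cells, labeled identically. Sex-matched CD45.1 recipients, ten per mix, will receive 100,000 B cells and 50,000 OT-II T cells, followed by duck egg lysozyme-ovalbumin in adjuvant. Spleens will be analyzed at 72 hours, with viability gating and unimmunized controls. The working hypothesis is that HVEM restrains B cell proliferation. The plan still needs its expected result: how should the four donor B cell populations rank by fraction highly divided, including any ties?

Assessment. The four populations are the HVEM-deficient cells, their wild-type CD45.1/2 partners, the wild-type littermate cells, and their own CD45.1/2 partners. HVEM on a B cell engages inhibitory BTLA on a helper T cell, reducing the help delivered during that contact. On the working hypothesis, deficient cells should therefore rank first. Whether the three wild-type populations tie depends on their markers and surroundings.

Congenic differences are unlikely to separate them. Labeling is identical, recipients are sex-matched, and 72 hours leaves little time for rejection, so the two populations in the control mix should be equivalent. Dye exhaustion could conceal differences, but three days of B cell division should remain largely within the range that CellTrace Violet resolves, with unimmunized controls locating the undivided peak. Antigen access should also be comparable, since all donors carry the same receptor and receive the same immunization.

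The shared supply of help is harder to dismiss. Each recipient receives two Hy10 cells for every OT-II cell, only a fraction of either engrafts, and early divisions depend on prolonged cognate contacts before the helpers have expanded much. Duck egg lysozyme linked to ovalbumin makes both donor populations reliant on those same helpers. If deficient cells capture more productive help, their wild-type partners should receive less than wild-type cells facing an equal competitor. The opposite effect, in which less inhibited helpers stimulate bystanders, is possible, but each wild-type cell still displays HVEM and dampens its own contacts. The partners of deficient cells consequently cannot be assumed to represent an unchanged baseline.

The expected ranking by fraction highly divided is HVEM-deficient cells first, wild-type littermate cells and their CD45.1/2 partners tied in the middle, and the CD45.1/2 partners of deficient cells last. Confidence is moderate, and weakest for the final gap, which requires help to be limiting. Each population's fraction will be compared across mixes alongside the within-mouse ratios, because a ratio alone would merge one population's gain with the other's loss.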